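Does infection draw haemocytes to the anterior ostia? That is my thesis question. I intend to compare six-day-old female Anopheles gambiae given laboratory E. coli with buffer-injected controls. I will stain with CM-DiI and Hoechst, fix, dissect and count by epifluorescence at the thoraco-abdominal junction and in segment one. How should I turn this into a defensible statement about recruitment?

Count both sites through the dorsal cuticle before dissecting, and compare the groups on those numbers. Opening the body can reduce first-segment counts and make thoracic haemocytes harder to see, so your recruitment estimate could be distorted even though some cells still show.

You can safely write, "We counted intact females because dissection can lower anterior counts, probably through masking by torn, dye-stained flight muscle." Calling that mechanism established would go too far, since cutting might also dislodge cells. So would claiming that you saw every haemocyte. Report recruitment only if the intact comparison supports it.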